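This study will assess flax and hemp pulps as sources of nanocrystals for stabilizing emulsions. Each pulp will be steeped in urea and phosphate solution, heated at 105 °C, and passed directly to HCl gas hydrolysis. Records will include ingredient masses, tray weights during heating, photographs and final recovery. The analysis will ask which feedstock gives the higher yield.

Yields will be compared only for fully cured batches, because dry, white but undercured cellulose blackens immediately and irreversibly in HCl gas at room temperature. For each tray, we will plot net mass over initial dry solids. Heating will continue past the linear decline until urea and its labile products have decomposed and the curve flattens near 1 − (urea mass / initial dry solids). We anticipate two to three days. Since that estimate comes from cotton, a small portion will be gassed first, with blackening prompting further curing of the remainder.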